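Dear colleague,

How much do you trust a mutant's label? Yeast's origin recognition complex, which marks where DNA copying starts, has a mutant meant only to stop ATP hydrolysis. Under stringent conditions it also binds DNA poorly, so hydrolysis gets blamed for failures of binding.

Likewise, ATG2A holds two membranes together and passes lipids between them. Its "transfer-deficient" mutants may also hold on badly, despite reaching the right place in normal amounts. In both cases, one edit can damage two activities while the label admits to one. Now to your plan.

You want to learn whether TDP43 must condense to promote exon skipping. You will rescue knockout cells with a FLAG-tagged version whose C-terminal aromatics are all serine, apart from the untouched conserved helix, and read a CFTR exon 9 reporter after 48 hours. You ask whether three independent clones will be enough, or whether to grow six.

Your clones will all share one broad alteration, made to remove one property. When residues serve several activities, the intended loss takes the blame for everything, and replication only makes that error more precise. Condensation here corresponds to hydrolysis or lipid transfer, and the intact helix offers the same false comfort as ATG2A's normal location. Six clones would agree on poor skipping, and you would wrongly declare condensation necessary.

The two tryptophans flanking the helix support skipping, although droplets form without them. Unlike the ATG2A problem, which may have to stay unresolved, yours has a cleaner mutant available. Change only the phenylalanines in the C-terminal disordered segments to serine, keeping the tryptophans, tyrosine and helix. This blocks condensation and barely reduces splicing. Before choosing a clone number, build that variant and a tryptophan-only one, and compare them with wild type and a domain deletion at matched expression. Then spend your replicates on the phenylalanine mutant, where any defect should be small.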